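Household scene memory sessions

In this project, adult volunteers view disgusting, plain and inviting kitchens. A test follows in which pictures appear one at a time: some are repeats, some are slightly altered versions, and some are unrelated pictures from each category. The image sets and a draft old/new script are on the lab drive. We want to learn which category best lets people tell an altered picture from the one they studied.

1. Add a "similar" key, defined for everyone as "resembles a studied picture." With only two keys, noticing an alteration and failing to recall the original both produce "new."
2. Score P(similar | altered) − P(similar | unrelated) for each volunteer and category. The subtraction corrects for a general readiness to press that key.
3. Compare categories on this score within volunteers, because everyone sees all three.
4. Never count "new" to an altered picture as success. Doing so rewards failed retrieval and can put emotional and plain kitchens in the opposite order.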